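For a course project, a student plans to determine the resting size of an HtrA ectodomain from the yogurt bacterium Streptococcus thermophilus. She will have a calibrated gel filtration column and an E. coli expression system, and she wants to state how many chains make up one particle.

What would most people try first? They would mutate the catalytic serine to alanine, size that protein, and expect three chains.

Why might that mislead her? The pneumococcal ectodomain is naturally monomeric, but its S234A version purifies as hexamer and monomer without added substrate. Her homolog may or may not share this behavior.

What should she do? She should run undegraded, active wild type and mutant on that column at equal loads in one buffer, covering her working concentrations. Wherever they differ, she should report the wild-type chain count.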